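An enzymologist would naturally assume that an enzyme working slowly on paper, and quickly on dissolved sugar chains, prefers the dissolved kind. Yet the gap can narrow when plenty of albumin is added, probably because the enzyme had been stuck to the fibres.

Sensor builders meet something similar. A fluorescent protein set in positively charged fibres can fail to take up its target peptide unless prepared in high salt, probably because its binding pocket adheres to the scaffold. Both times, a surface's behaviour gets credited to the molecule.

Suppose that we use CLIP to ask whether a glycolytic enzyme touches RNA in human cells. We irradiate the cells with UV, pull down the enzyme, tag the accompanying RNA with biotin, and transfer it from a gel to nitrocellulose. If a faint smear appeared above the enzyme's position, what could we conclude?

The inference requires a solid to be a perfect sieve, and materials with vast surface areas often detain what should pass. The membrane stands where the fibres stood, with loose RNA as the detained molecule. Here, however, sticking creates signal, so we might announce an RNA-binding protein on background alone.

The smear by itself cannot establish contact. Nitrocellulose can keep RNA that was never crosslinked, in amounts that vary by product: commonly some 8% of the signal, occasionally a fifth or more. The mechanism is unknown, so albumin and salt are not established cures. Run an equal sample of unirradiated cells alongside, and compare the same region at one unsaturated exposure. If UV raises the background-subtracted signal less than about fivefold, test a second membrane product before making the claim.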